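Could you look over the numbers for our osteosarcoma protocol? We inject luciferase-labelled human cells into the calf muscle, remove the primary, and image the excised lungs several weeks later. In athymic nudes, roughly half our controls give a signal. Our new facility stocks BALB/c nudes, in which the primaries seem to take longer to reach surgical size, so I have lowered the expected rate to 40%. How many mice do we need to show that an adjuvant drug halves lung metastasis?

The longer wait for surgery is the warning here. A host that slows the primary may also produce smaller lung deposits, even if just as many mice have them. Your luminescent fraction equals incidence multiplied by detection sensitivity, and sensitivity depends on lesion size. It could fall to nearly zero, in which case extra mice would not help.

With Ewing sarcoma moved into BALB/c nudes, the sensible expectation is almost no luminescent lungs, with micrometastases in half or more of controls. That rests on one cell line, and other laboratories' results are mixed, so check it for your osteosarcoma.

1. Name histological incidence as the primary endpoint now.
2. Pilot about ten untreated BALB/c nudes, ideally beside athymic nudes. Resect at a matched volume, such as 0.8–1 cm³, and record the days to surgery.
3. Image and then fix every lung, including dark ones. Read evenly spaced hematoxylin and eosin sections, recording incidence, number of foci and lesion size separately. Confirm doubtful foci with a human tumor marker.
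4. Cut further levels from negative lungs, and sample more densely if new foci appear.
5. Calculate imaging sensitivity as the fraction of histology-positive lungs that gave a signal.
6. Take control incidence a from the histology, choose the treated incidence b that you want to detect, and call their mean m. For 80% power at two-sided 5% significance, each arm needs about:

   n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Halving 60% takes about 42 evaluable mice per arm, and halving 50% takes about 58. Add an allowance for failed grafts and surgical losses.

Do not count on a longer follow-up to bring the signal back. If the endpoint has to be imaging, arrange to keep your athymic nudes.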